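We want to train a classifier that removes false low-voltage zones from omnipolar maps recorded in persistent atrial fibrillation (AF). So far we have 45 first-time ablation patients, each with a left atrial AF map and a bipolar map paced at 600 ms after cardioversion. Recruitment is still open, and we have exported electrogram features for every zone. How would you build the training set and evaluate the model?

Most people would label every zone absent at 600 ms as false and start training. That would teach the model to erase tissue whose voltage drops only at high rates. Something like nine in ten of those labels could be wrong, and cross-validation against the same labels would never reveal it.

Fix the labels first. In new patients, collect bipolar maps before ablation at 600 ms and then 250 ms, matching catheter, settings, pacing site and density. Require 1:1 capture, pause for falling blood pressure, and analyse separately anyone who cannot sustain 250 ms.

Match points within 3 mm. Label an AF zone fixed when it is under 0.5 mV at 600 ms, functional when it crosses that threshold only at 250 ms, and unconfirmed when it does so at neither. In your existing patients, zones normal at 600 ms are indeterminate and cannot serve as negative examples.

Train on patients mapped at both rates, hold out whole patients, and report performance by class. Expect few unconfirmed examples. The model will predict reproducibility, which does not establish where ablation helps.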